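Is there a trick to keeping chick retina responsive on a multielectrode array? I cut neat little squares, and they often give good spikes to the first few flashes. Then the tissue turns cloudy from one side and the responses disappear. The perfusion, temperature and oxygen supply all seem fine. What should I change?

Most people first add more magnesium to the dissection Ringer. Keep it high, but corners can still trigger spreading depression, the travelling depolarisation that your cloudiness suggests. In chick retina, a wave from one corner can silence the entire piece.

Change the outline. Pick an area that never folded, cut about 2–3 mm across, and round off all the corners before transfer. Settle for less tissue to avoid a fold, and sketch the orientation instead of notching it. This is bench experience without a controlled test, so check whether your flash responses now hold.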